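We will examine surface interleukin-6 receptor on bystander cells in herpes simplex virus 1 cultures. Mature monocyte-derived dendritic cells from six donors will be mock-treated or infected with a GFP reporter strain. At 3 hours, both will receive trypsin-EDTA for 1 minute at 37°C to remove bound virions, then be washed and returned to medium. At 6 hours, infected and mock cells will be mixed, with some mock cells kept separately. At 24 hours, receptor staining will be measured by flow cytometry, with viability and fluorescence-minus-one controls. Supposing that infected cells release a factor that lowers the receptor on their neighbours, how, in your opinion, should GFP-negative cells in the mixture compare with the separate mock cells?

Let's follow the two sets of uninfected cells. Both are mock-treated, trypsinised at 3 hours and washed. From 6 hours, one set spends 18 hours beside infected cells, exposed to whatever they release, while the other stays apart.

We might worry that trypsin clips the receptor as well as removing virions. To hide the effect, it would have to strip most of the receptor in one minute and leave staining near background 21 hours later. That is unlikely, because the exposure is brief and living cells continually replace this receptor. Both sets also receive the same treatment, so any lingering loss would lower their shared baseline without creating a difference.

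We should also ask whether GFP-negative means uninfected. A few cells could be too early in infection to glow, but they would need to make up much of the gate to shift the whole population. We have removed residual inoculum, and mature dendritic cells release little infectious HSV-1, so they should be a minority. The viability gate deals with dead cells that have lost GFP.

Given the proposed factor, we should see lower surface interleukin-6 receptor on live GFP-negative cells in the mixture than on the same donor's separate mock cells. We would expect a downward shift in median fluorescence, probably smaller than that in GFP-positive cells, with its size depending on how much factor accumulates.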